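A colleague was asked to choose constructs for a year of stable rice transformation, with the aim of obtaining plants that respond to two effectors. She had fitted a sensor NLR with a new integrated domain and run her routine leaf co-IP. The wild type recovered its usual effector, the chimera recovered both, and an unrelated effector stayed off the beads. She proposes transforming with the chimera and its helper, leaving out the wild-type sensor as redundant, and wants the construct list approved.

The effector that both sensors recover is the one the parent already recognized, and the two proteins are identical outside the exchanged domain. That shared portion could account for the band. If it does, dropping the wild type could yield plants that never respond to the original effector. The unrelated effector argues against general stickiness, but cannot show where a genuine partner attaches. Approval should wait for the following work.

1. Make a sensor with the integrated domain removed and its neighbors joined. This belongs in the first co-IP of any domain exchange.

2. Repeat the pull-down with wild-type, chimeric and deleted sensors, each against both effectors. Even out accumulation using pilot input blots. An abundant effector may need tenfold less Agrobacterium, such as an OD600 of 0.06 in place of 0.6, although dilution cannot substitute for the deletion.

3. Assay both effectors against the purified replacement domain by calorimetry or analytical gel filtration.

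4. Most importantly, score cell death for each pairing with the helper present, alongside spots lacking effector or helper. If the chimera kills tissue without an effector, try another helper allele.

5. Check the newly gained band against a stable control protein shown not to bind in vitro. An untested interface mutant may still bind.

The construct list should follow activation. If both effectors trigger death through the chimera, her proposal can proceed. If the original effector comes down with the deleted sensor, fails to bind the purified domain and triggers nothing through the chimera, its association is unproductive. Provided the new effector activates it, the chimera has switched specificity, and the wild-type sensor is still needed.

Evidence for this behavior is qualitative and limited to a couple of transiently expressed receptors, so these few weeks of tests are how she can learn whether it applies to hers.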